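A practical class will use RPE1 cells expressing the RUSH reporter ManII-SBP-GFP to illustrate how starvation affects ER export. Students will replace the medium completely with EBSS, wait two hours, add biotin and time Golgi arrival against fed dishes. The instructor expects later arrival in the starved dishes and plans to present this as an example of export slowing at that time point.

**When does this reporter give a misleading picture of overall export?**
It does so after 24 hours in EBSS, when it remains delayed although SLF-released ss-DsRed and endogenous ERGIC-53 have returned to about fed rates.

**Which detail decides this case?**
The cells starve for two hours. At that point all three cargoes slow in RPE1 cells, whatever explains their later disagreement.

**What should the class do?**
They should run RUSH as planned, compare starved with fed arrival times, and read the delay as illustrating the early slowing of export.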